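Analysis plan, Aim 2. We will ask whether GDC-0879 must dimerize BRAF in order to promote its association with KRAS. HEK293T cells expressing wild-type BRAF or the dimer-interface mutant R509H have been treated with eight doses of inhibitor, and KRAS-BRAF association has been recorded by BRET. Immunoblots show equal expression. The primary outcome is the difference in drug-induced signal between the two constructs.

Before interpreting that difference, we will measure GDC-0879 binding to both purified kinase domains by tracer displacement. R509H can weaken type I inhibitor binding severalfold, so a missing signal could reflect an emptier drug pocket. We will determine each protein's tracer Kd, keep protein well below the IC50, and calculate Ki = IC50 / (1 + [tracer]/tracer Kd). If mutant binding is weaker, we will extend the doses and report any loss as confounded unless cellular occupancy proves comparable. A loss will support dependence only with binding preserved and cellular dimers shown to be eliminated.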